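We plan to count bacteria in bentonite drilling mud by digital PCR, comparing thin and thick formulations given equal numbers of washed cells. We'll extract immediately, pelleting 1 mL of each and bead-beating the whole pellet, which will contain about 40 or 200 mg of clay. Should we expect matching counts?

Unequal growth is no concern, since you are extracting straight after adding the cells.

However, your treatments differ in how much mineral is present during lysis. Particles may sequester freed DNA or guard cells against the beads. In sediment, retaining them can cost more than their attached cells contribute, even at a normal load.

I therefore suspect that the thick mud will read lower, and could be mistaken for harming bacteria. That is an extrapolation, as the mechanism is unsettled, labs get mixed results, and solids can actually help in compost.

Check each formulation with known numbers of whole gram-positive and gram-negative cells. Wash replicates in phosphate buffer, spin at 500×g for 10 minutes, and harvest cells from the supernatant at 10,000×g for 30 minutes. Fine clay may follow them, so inspect that pellet. In matched buffers, extract pellet, solids and both together, and calculate recovery against the number added. If the pellet alone outperforms the mixture, separate the cells before lysis for your real comparison.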